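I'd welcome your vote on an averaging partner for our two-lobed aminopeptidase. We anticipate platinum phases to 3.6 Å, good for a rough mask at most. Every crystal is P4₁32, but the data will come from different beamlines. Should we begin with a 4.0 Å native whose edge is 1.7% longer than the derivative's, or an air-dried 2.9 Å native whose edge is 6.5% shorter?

Inconsistent indexing between beamlines is the usual fear, but P4₁32 has no alternative indexing to confuse you.

What concerns me is that the treatment giving better detail also squeezes the specimen. Two images can be usefully overlaid only if their subject has kept its form; otherwise each corrupts the other. Your dried crystal has lost about 18% of its volume, and the lobes may have swung to accommodate that. One operator could then leave you with no traceable map. The hinge explanation is probable rather than established, and there is no known percentage cutoff.

I vote for the 4.0 Å native. After density modification, draw the mask around tentative helices and let a near-identity operator refine. Aim for enough secondary structure to tell the lobes apart. Then extract each lobe's density and use it as its own molecular-replacement probe in the 2.9 Å data. A borderline top hit, with a Z-score around 6, is worth testing if it adjoins the confidently placed lobe.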